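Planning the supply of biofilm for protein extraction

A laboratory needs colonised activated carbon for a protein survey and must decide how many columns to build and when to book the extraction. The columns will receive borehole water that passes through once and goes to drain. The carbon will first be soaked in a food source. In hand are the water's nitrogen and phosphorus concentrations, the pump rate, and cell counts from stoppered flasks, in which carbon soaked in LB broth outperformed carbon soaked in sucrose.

Plan around sucrose, at 24 mg per dry gram, provided the flow delivers roughly 1.2 mg nitrogen and 0.26 mg phosphorus per gram. Calculate each delivery as concentration × flow × time ÷ dry carbon mass. Flasks favour LB because their minerals run out, whereas a column keeps receiving minerals while sucrose stays adsorbed. Sucrose can then yield several times more biofilm, so fewer columns are needed. Book extraction near day eight, since biomass subsequently declines. These expectations rest on one groundwater, so count cells from a pilot column before fixing the number.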